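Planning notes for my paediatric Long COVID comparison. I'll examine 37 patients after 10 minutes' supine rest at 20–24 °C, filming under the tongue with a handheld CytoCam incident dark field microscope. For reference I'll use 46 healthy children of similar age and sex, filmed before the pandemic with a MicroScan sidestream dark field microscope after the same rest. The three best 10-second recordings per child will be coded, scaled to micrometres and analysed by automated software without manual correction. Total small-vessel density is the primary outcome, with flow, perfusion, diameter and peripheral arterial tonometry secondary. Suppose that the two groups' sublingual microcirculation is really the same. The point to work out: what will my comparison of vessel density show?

Measured density counts only the vessels that the camera resolves and the software recognises. Capillaries are roughly 5–8 µm wide, and the thinnest, faintest ones lie near the detection limit. The CytoCam has sharper optics, finer sampling and better contrast than the older MicroScan, so it reveals more of them, with a rough expected gain of 10–30%. At an illustrative 15 mm/mm², that adds about 1.5–4.5 mm/mm², comparable to a plausible disease effect. With a between-child standard deviation of roughly 2–3 mm/mm², the standard error of the difference is only about 0.5 mm/mm².

Scaling to micrometres corrects magnification but cannot recover undetected vessels. Coding does not help either, and uncorrected automated tracing is especially sensitive to image quality. The intervening years matter less, since healthy children's capillary density is unlikely to have shifted comparably and the rest period is matched.

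The comparison will most likely show a spuriously higher small-vessel density in the Long COVID group, probably statistically significant. Because device and group coincide completely, statistical adjustment cannot separate them. Healthy controls should be filmed with the same CytoCam, or the patients with the original MicroScan. Failing that, paired recordings on both devices are needed to measure the offset.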